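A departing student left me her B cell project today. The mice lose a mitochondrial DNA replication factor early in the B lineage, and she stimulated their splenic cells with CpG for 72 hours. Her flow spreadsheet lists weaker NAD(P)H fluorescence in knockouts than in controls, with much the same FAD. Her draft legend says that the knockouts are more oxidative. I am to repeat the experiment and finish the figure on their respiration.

Less NAD(P)H with unchanged FAD necessarily raises FAD/(NAD(P)H+FAD). Does that mean more respiration? I can see her logic, since a freshly blocked chain lowers the value. Yet a persistent replication defect can leave stimulated B cells stuck near resting NAD(P)H, producing exactly this spreadsheet with less oxygen use.

My repeat needs three additions. First, I want unstimulated knockouts and controls, so I can measure how much each genotype gains from CpG. Second, all samples get 45–60 minutes in defined medium, with or without glucose. Giving a separate starved tube 10 mM glucose should raise NAD(P)H if the cells can still use it. Third, and most important, I will track NAD(P)H from baseline to plateau after roughly 10 µM oligomycin, once I have titrated the dose. If controls climb and knockouts stay flat, her legend probably has respiration backward.

The figure will show both channels alongside the ratio. This behavior has not appeared consistently across labs, so I am also booking an oxygen consumption run to see whether it holds in our strain.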